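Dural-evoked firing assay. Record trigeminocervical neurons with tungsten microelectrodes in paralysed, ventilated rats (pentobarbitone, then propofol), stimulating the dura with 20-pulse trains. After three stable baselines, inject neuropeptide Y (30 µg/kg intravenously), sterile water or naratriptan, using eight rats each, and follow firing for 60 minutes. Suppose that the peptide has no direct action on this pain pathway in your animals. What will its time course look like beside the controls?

The main way an otherwise inactive peptide could move your trace is through the circulation. Your dose is about 7 nmol/kg, giving very roughly 100–200 nM in plasma at first, well above what vascular Y1 receptors need. Expect a pressor response, perhaps 20–40 mmHg, peaking within a couple of minutes. Distribution and peptidase cleavage then remove the active peptide, so most of that rise should fade within roughly 10–20 minutes, well short of your 60-minute window.

Could that pressure change alter firing? Starting near 100 mmHg, the rat should stay largely within the range of cerebral autoregulation, so brainstem perfusion should change little. Assuming your dural stimulus is electrical, it excites the afferent axons directly, and narrowing the dural vessels should barely affect their recruitment. Baroreceptor input can dampen nociceptive transmission, but anaesthesia blunts it and it should subside with the pressure. To imitate a naratriptan-like inhibition of roughly 30–50%, this indirect effect would have to be both strong and much longer-lived than its cause. A small early deflection is more plausible.

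The pressure surge could also shift the tissue against the electrode, making spikes fall below your detection threshold. That could outlast the surge, but it would appear as an abrupt change in spike amplitude or shape in occasional units, and is unlikely to give a smooth decline across eight rats. Stored waveforms and the arterial pressure trace will identify it.

I would expect the neuropeptide Y curve to lie essentially on top of the water curve, staying within roughly 10–15% of baseline through the hour, with at most a brief wobble in the first five to ten minutes. Naratriptan should separate from both, falling over roughly 10–30 minutes and remaining depressed. Blood pressure will clearly respond to the peptide, but that is unlikely to produce sustained inhibition of evoked firing.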